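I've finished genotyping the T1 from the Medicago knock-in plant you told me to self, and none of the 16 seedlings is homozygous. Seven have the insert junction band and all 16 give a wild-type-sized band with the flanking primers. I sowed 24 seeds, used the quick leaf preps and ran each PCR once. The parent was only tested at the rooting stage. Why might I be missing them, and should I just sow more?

Retest before sowing more. My best guess is that the parent was chimeric, which a test at rooting could miss. A uniform heterozygote should give about 12 carriers out of 16, including four homozygotes, so you are short of carriers too. However, single PCRs on quick preps can lose junction bands, and a trace of wild-type DNA can disguise a homozygote.

Make clean DNA from all 16 and run both junctions and the flanking PCR separately, in duplicate, with wild-type and water controls. Sequence the wild-type-sized band from a few carriers, and test several branches of the parent if you still have it.

Whatever the parent was, the seven positives are your best route forward because an inherited insert will not be chimeric. Self three or four with both junctions confirmed and genotype about 24 T2 from each, expecting a quarter to be homozygous. Spare T1 seed is worth sowing after the retest, as it could save a generation. Scarify it and chill it moist for two or three days.

If the T2 also lacks homozygotes, about three quarters carriers suggests the insert sits elsewhere, so check by long-range PCR and switch events if confirmed. Two thirds suggests homozygous lethality, which could also explain your eight missing seedlings, so inspect pods for aborted seed. Half suggests poor gamete transmission, which reciprocal crosses will test.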